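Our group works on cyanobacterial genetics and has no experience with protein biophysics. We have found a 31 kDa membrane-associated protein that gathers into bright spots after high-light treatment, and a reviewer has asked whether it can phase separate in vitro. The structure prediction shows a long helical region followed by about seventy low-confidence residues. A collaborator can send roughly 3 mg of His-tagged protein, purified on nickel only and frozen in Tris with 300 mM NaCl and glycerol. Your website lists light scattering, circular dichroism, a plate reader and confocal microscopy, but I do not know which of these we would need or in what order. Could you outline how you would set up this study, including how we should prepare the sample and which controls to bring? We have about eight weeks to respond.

Start with light scattering, then use confocal microscopy and plate reader turbidity to address the reviewer. Your protein resembles Vipp1, which purifies as large rings. Assembly can tie up flexible regions, so rings may merely clump under crowding even when free subunits can form droplets. Three milligrams should be enough.

Ask your collaborator now for a gel, the exact buffer and whether detergent was used. Also check whether the helix is predicted to be transmembrane or amphipathic, because a transmembrane protein would need a soluble construct or reconstitution.

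- In weeks 1 and 2, run size exclusion in 20 mM HEPES pH 7.5 with 300 mM NaCl, removing glycerol and imidazole but keeping large assemblies. Expect to lose up to half. Check that A260/A280 is near 0.6, concentrate towards 100 to 200 µM (3 to 6 mg/mL) if it stays clear, and freeze small aliquots.
- If it is a large oligomer, titrate urea, following size by light scattering and folding by circular dichroism. Choose the lowest concentration that dissociates it, accepting some lost helicity. If the core unfolds first, skip urea.
- In weeks 3 and 4, screen 1 to 30 µM protein at 50, 150 and 300 mM NaCl, using 20 µL samples in passivated glass-bottom wells. Image at 10 and 60 minutes, and read turbidity for promising conditions. Try pH 7 versus 8 and a few millimolar magnesium, since illumination changes both in the cytoplasm. Add 5 to 10% PEG 8000 as a second pass. For oligomers, also premix with urea before adding PEG and salt, and keep it present. Starting points are 4 M in the premix and 3 M final, with 100 mM NaCl and 10% PEG.
- In weeks 5 and 6, look for fusion, dissolution on dilution or added salt, and photobleaching recovery with about 1% dye-labelled protein. Repeat key conditions three times, leaving two weeks for writing.

For controls, bring matched buffer, a soluble protein such as His-tagged GFP and, if possible, your protein with its tag removed. Confirm that droplets form without dye, and include urea without PEG. A version lacking the seventy-residue tail is worth starting now, along with a second full-length prep. If feasible, add an assembly-defective mutant, since its droplets without urea would argue against denaturation as the cause.

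If no droplets appear, try liposomes made with thylakoid lipids. A negative result is still reportable, and a positive one shows capability without proving that the cellular spots are condensates.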